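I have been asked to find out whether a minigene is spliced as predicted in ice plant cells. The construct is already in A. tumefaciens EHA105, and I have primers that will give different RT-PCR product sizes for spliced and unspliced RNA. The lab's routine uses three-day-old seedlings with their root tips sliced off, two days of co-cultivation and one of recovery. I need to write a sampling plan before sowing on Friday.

I can only judge splicing in tissue that makes the transcript. My instinct is to take the cut end, but that confuses what helps infection with where expression happens. The cut improves the transformation rate, yet this strain expresses mostly in cotyledons, with no GUS staining in roots. Root RNA might give me neither band, and whole seedlings would probably weaken both. I will take cotyledons alone.

That pattern has not been widely tested, so I will infect extra seedlings with intron-containing GUS under my promoter and stain them whole. Bacteria cannot splice the reporter, so blue will mean plant expression.

For pool size, I will use n = target mass / mass per cotyledon pair, keeping within the column's limit. After recovery I will snip, blot and freeze straight away.

I need a plant reference transcript, a plasmid control and a no-RT control, especially since leftover DNA would look like unspliced RNA. Should the reference be my only cDNA product, I will inspect the stained seedlings before redesigning anything.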